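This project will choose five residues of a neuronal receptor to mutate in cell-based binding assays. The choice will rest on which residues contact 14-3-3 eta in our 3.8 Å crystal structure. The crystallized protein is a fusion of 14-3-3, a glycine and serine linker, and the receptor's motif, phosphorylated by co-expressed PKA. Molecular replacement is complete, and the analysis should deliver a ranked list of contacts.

Contacts will be ranked only after the phosphoserine is identified. A copied complex could yield false contacts, because PKA can apparently phosphorylate a linker serine preceding the arginines, allowing backwards binding.

In peptide-free maps, we will count residues from each nearby conserved C-terminal tryptophan, including symmetry mates, to the phosphate. A continuous route too short for the motif will indicate linker binding. Feasible sites will be refined identically in both directions.

Since evidence for reversal is sparse, linker or ambiguous assignments will be checked by recrystallizing with a linker free of serine and threonine before we choose mutations.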